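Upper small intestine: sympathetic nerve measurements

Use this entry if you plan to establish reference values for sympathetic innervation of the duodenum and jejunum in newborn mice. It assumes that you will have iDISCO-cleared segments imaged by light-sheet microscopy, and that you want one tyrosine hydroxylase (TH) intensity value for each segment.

1. Examine every segment as a 3D autofluorescence surface. In neonatal ileum, healthy-looking pieces can lack outer wall and myenteric plexus.
2. Retain only areas with both plexuses complete, because exposed submucosal plexus means a layer is gone.
3. Exclude entering nerve bundles, which are intensely fluorescent in ileum. Like the wall loss, this is seen in images, with its effect on readings unquantified.
4. Remove mucosa and contents so that the anatomy matches. All these exclusions are workable in duodenum and jejunum.
5. Log TH intensity divided by retained wall volume.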